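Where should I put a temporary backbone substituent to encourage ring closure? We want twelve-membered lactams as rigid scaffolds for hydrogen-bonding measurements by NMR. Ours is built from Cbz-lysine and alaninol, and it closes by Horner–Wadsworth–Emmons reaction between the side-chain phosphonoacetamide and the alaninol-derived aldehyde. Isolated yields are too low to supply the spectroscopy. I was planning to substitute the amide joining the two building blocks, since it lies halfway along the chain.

Use the lysine ε-nitrogen instead. The halfway amide is attached to the carbon next to your aldehyde, and a bulky group there may leave you with no ring at all. It probably blocks attack more than it helps folding.

Reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents, NaBH₃CN, acetic acid, methanol, 40 °C, overnight). Only then attach the phosphonoacetyl group, couple alaninol, oxidize and cyclize. Warm 9:1 TFA/thioanisole strips the dimethoxybenzyl group along with Cbz.

The steric explanation is an inference, so check the gain against your present precursor on a small scale.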